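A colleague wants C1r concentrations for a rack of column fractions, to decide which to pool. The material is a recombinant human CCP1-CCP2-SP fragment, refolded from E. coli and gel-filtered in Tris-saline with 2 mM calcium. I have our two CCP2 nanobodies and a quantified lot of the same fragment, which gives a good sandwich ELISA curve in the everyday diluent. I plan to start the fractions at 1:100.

CCP2 nanobodies and calcium make me pause, because that combination can fail in serum. There, C1r is assembled with C1s and C1q, which probably puts the epitopes out of reach. Diluting is not a dependable cure, and I would add 5 mM EDTA to release it.

These fractions, though, contain a recombinant fragment from bacteria. There is no C1q or C1s in them, and the construct lacks the N-terminal domains that mediate calcium-dependent assembly. No C1 can form, so chelation has nothing to release. The reference lot also shows that both nanobodies can bind this very molecule together in our normal buffer.

I will go ahead with the everyday diluent. I will make serial dilutions from 1:100, load duplicates beside the fragment standard and buffer blanks, and develop the plate as usual. Then I will interpolate the wells that fall within the curve and multiply by their dilution factors. My colleague can lay those concentrations over the chromatogram and pool the main peak.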